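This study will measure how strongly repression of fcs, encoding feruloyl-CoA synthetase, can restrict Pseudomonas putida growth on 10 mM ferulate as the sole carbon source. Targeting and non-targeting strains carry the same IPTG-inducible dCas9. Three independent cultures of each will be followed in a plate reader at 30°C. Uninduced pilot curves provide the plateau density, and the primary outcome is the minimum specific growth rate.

The primary condition will be induction in early exponential growth on ferulate. Although induction at inoculation gives repression longer to act, it can leave the minimum rate nearly twice as high. Weakly repressed cells may gain ground during lag. That cause is unproven, and the advantage rests on one guide in a leaky system, so both schedules will be run.

1. We will wash uninduced exponential precultures, dilute them into ferulate medium at a cuvette OD600 of 0.1, and dispense 180 µL per well, with cell-free blanks.

2. Comparison wells will immediately receive 20 µL of 2.5 mM IPTG, giving 0.25 mM. Readings will be taken every 15 minutes.

3. Primary wells of both strains will receive that dose when ln(OD) first rises linearly, as judged from the live curve. Uninduced wells will receive water.

4. We will require log2(plateau OD / induction OD) to exceed three, using only blank-corrected plate readings. Existing synthetase must dilute or decay, so cultures dosed too late will be repeated. A very stable enzyme could need more than six doublings.

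5. Recording will last at least 24 hours in total. We expect little change for about two hours after dosing and the full effect several hours later.

6. Rates will be slopes of ln(blank-corrected OD) against time in sliding one-hour windows. Whole-curve fits and final densities can conceal a delayed slowdown and will not be used.

7. Each post-induction minimum will be compared with the pre-induction rate, where available, and the induced non-targeting rate at matching density. Densities at which that control also slows will be excluded as possible substrate exhaustion. We will then compare the schedules within each independent culture.

8. Parallel induced wells will receive glucose. Rescue will indicate a catabolic block rather than general toxicity.

If neither schedule slows growth, we will try stronger dCas9 expression before concluding that fcs is dispensable.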